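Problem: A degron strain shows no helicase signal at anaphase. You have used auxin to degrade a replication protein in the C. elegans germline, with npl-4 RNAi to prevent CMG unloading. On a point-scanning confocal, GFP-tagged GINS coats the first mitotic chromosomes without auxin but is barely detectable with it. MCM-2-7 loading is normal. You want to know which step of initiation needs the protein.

Likely cause: Either CMG never assembled, or it assembled and was never activated. Losing an activator such as SLD-2 also leaves little mitotic CMG, possibly because inactive CMG is unstable, although that is unproven. A degron does not remove this ambiguity.

Remedy: Score GINS just after meiosis II. DNA unwinding drives decondensation then, so either defect keeps chromosomes compact and makes bound protein stand out.

1. Repeat the auxin treatment without npl-4 RNAi, using tagged GINS and histone. Include untreated embryos, cdc-45 RNAi for failed assembly, and an mcm-10 deletion for delayed activation.
2. Record the female pronucleus, next to the polar body, from the end of meiosis II until it decondenses. By pronuclear migration you have missed the event.
3. Measure decondensation time and the ratio of chromosomal to nucleoplasmic GINS. Take cutoffs from the controls.
4. Read a delay without chromosomal GINS as failed assembly, provided licensing and nuclear GINS are normal. Read a delay with persistent GINS as probable activation failure, and confirm that CDC-45 is there too.
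5. Support an activation call. A strong block should give no TIM-1 accumulation and few RPA foci, unlike rnr-1 RNAi. A short EdU pulse should label weakly, though it does so in either defect. Test whether your protein needs CDC-45 or GINS to bind chromatin, as known activators do.

If nothing changes: Verify degradation, then repeat in the mcm-10 deletion, where losing a partly redundant activator should extend the delay while CMG accumulates. Follow the AB cell's division, since segregation may fail only there. Check your tags as well, because mCherry can partly impair CDC-45.

Limits: The readout needs replication to start on condensed chromosomes, and it cannot expose a second role in activation for a protein essential for assembly.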